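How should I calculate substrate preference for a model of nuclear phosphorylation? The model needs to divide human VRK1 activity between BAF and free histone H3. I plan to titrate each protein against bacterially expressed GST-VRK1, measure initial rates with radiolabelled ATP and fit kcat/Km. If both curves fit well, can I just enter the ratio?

That ratio would give VRK1 an H3 activity that depends on the GST preparation. Cut off GST and radiolabelling of free H3 becomes undetectable, though BAF labelling stays the same. Good fits won't reveal this.

Measure your rates with cleaved, His-tagged or FLAG-tagged enzyme, running equimolar fusion alongside on both proteins within the detector's linear range. Expect no H3 curve from GST-free VRK1. That doesn't mean it is inactive on every form of H3, so enter the BAF constant and mark free H3 as below detection in this assay.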